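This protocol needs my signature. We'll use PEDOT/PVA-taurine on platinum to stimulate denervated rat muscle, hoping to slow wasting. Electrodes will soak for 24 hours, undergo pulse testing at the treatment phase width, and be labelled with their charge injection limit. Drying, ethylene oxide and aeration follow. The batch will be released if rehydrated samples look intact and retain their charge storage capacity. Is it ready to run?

The label states one property, and the release test checks another. A stand-in is useful only if it responds to whatever might harm the property I care about. Slow sweeps give charge plenty of time to move through a material, so they can miss a change that matters when it has to move quickly.

That leaves nothing here to test the labelled limit after processing. With this coating, storage capacity can initially come through drying and ethylene oxide looking the same while the injection limit goes down. The finding rests on little data and has no confirmed mechanism, but it means that a batch could pass with an overstated limit on every pouch. Denervated muscle needs a lot of charge, so we may well work near that figure.

I won't sign yet. The release samples must be pulse-tested after sterilisation and full rehydration, with a lower limit expected. We'll use charge-balanced biphasic pulses at the treatment width, subtract the access voltage from the voltage ending the cathodic phase, and raise the current until the remainder is −0.6 V against Ag/AgCl. Current times phase width, divided by geometric area, gives the limit. I'll move labelling to the end of the protocol, so that the pre-implant value and its tolerance come from these sterilised samples.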